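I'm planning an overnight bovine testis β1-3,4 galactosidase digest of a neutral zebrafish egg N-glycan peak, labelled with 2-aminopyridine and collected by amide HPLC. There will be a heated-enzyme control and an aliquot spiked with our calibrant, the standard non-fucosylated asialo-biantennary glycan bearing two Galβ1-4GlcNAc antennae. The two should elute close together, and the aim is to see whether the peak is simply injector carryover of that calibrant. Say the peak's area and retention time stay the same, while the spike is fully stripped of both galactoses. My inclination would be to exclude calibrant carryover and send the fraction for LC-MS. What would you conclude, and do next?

If calibrant bled from the injector into the original run, it was collected in the fraction and is now ordinary calibrant in a tube. Its two terminal β1-4 galactoses would be available to the enzyme, and losing them would move it distinctly earlier on the amide column. The 2-aminopyridine stays on the reducing end, so the product would remain visible.

An unchanged peak could mean inactive enzyme or an inhibitor in the fraction, but the spike is fully stripped in that same material. The enzyme cannot distinguish added calibrant from carried-over calibrant, so it could not consume one and spare the other. Close elution is little trouble either, because the unspiked digest shows the peak's fate without any overlap.

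There is one route by which calibrant could bypass the enzyme, which is fresh carryover when the digest is injected for analysis. That would have to supply the whole peak at a matching area, though. If the collected material were calibrant, the heated-enzyme control would contain that material plus any new carryover, while the active digest would retain only the new carryover and gain an earlier product peak. Steady area and retention time fit that poorly. A trace contribution below the precision of integration remains possible, but it would not explain the peak.

I would be more careful about what resistance says of the structure. It does not show that galactose is absent, since a nearby fucose or a capping residue can block the enzyme, and an oligomannose glycan would also be untouched. Nor does it prove that the material came from the eggs, because it tests only this particular contaminant. Further digests chosen without a composition would spend sample on guesses, whereas a mass would narrow the candidates at once, and the fragments could help locate any fucose.

On the outcome you describe, I would conclude that the peak is not simply calibrant carryover and send the unspiked fraction for LC-MS, as you intend, with no further experiment beforehand.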